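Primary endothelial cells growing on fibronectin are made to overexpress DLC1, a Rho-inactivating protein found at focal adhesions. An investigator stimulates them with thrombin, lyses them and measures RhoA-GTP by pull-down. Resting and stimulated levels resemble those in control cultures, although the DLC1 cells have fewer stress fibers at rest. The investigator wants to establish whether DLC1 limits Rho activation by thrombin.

DLC1 sits at adhesions on the bottom of the cell, whereas the measurement came from the entire cell.

**1. Why does that mismatch matter?**

A GTPase-activating protein (GAP) can inhibit Rho in one region without lowering the total. In endothelium, DLC1 can block the basal response even while pull-downs show strong activation. The blot therefore cannot exclude inhibition.

**2. How should the investigator measure the relevant pool?**

Express dT-2xrGBD, which binds endogenous Rho-GTP, together with GFP, GFP-DLC1 or catalytically dead DLC1-R677E. Both controls are needed because the mutant can act as a dominant negative. Plate at equal density on fibronectin-coated glass, and use the lowest sensor level that responds clearly in controls.

The sensor changes position without brightening, so isolate the basal plane by total internal reflection fluorescence (TIRF) microscopy, with locked focus and a constant angle. Collect frames every 10 seconds for 3 minutes, add thrombin, and continue for 12 minutes. Divide each footprint's background-subtracted mean intensity, F(t), by its prestimulus average, F0. Plot the ratio and compare groups at a preset time near 2 minutes, over at least three independent experiments. Track footprints and check vehicle and an inert membrane marker, since contraction and detachment also alter the signal.

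**3. What would the results justify?**

A flattened DLC1 curve with rises in both controls indicates GAP-dependent inhibition. Controls may rise by roughly half, but that estimate rests on little evidence, so choose cell numbers from a pilot. Preserved activation in a parallel pull-down, with total RhoA also blotted, supports a local effect. It does not prove action at adhesions, and the sensor cannot distinguish Rho isoforms. Normalization also removes resting differences, so baseline claims need separate support from stress fibers, adhesions, traction or phospho-cofilin.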